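It is easy to dismiss a hydrogenation byproduct as over-reduced material. But reducing a nitro-bearing naltrindole over palladium in hydrochloric acid can give a chlorinated amine. By an unknown mechanism, conditions chosen to alter one group install an atom that the starting molecule lacked.

Doubled NMR signals after a sulfamide coupling might likewise be blamed on impure amino esters. In fact, long heating with base can turn pure ones into mixed stereoisomers, probably through temporary removal of protons. In both examples, a treatment does more than was asked, and its products misrepresent what went in. We ask users to keep this in mind when booking analyses.

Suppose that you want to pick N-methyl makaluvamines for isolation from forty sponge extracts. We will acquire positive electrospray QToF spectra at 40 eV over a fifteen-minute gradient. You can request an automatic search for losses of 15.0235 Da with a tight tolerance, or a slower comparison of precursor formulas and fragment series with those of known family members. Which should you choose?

The automatic search trusts an energetic process to do nothing except detach existing groups, although activated molecules can also reorganize. Our collisions correspond to the catalyst or hot base, and the fragments to the reaction products. If a methyl can form along the way, your list will be too long, and you may spend weeks isolating unmethylated compounds.

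Choose the comparison. At 40 eV, methyl-free pyrroloiminoquinones such as makaluvamine I lose •CH₃ and CH₄, apparently by core rearrangement. Whereas unwanted chlorine reveals itself by mass, this loss weighs exactly what a true methyl loss does, so no tolerance excludes it.

Include makaluvamines I and A so that we can measure mass bias and check the sorting. Use HCN and CH₃NO losses to recognize likely unbranched makaluvamines, then look for an additional CH₂ in both precursor and core fragments (202.0975 instead of 188.0818 for the protonated core). After considering side-chain carbons, shortlist those features and any N-methyl reference matches as putative.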